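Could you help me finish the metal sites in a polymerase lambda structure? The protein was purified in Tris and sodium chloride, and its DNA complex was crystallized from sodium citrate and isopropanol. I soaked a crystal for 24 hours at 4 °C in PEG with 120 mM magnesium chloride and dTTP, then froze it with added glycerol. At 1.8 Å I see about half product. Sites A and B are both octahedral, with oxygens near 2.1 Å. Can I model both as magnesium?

Yes, build magnesium in both. The assignment needs more care when crystals grow in concentrated calcium, which can remain the main ion in catalytic site A after a day in magnesium, even once site B has exchanged and product has formed. None of your solutions contained calcium, so there is none to carry over and no reason to model it.

1. Place magnesium at A and B, and refine each occupancy separately from the reactant and product fractions.
2. Loosen the metal restraints and confirm that the distances stay near 2.1 Å. Sodium from your buffers has the same 10 electrons as a magnesium ion, but would give about 2.3-2.5 Å.
3. Compare each metal's B-factor with those of its coordinating atoms. A much higher value at full occupancy suggests that the site is partly empty.
4. Inspect the difference map around both metals.

If the distances hold, the B-factors agree and the map is flat, deposit both sites as magnesium and give their occupancies as approximate.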